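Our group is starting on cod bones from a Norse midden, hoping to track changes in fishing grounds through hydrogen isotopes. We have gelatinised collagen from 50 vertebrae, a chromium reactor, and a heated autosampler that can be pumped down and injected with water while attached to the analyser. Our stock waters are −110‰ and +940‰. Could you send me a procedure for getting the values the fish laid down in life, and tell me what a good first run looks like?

Each collagen reading arises from two pools of hydrogen, one retained from life and one that swaps with surrounding moisture. Equilibrating matched aliquots with different waters reveals the size of the second pool.

With your online system, plan on that pool being about 6%, roughly 5–10%. Your waters are 1050‰ apart, so a typical pair will differ by only 60–65‰. The often quoted 17–25% would predict around 180–260‰, but it comes mostly from offline methods, where samples may pick up moisture again. Halving it for mild conditions still predicts too much.

1. Weigh two 0.3–0.4 mg aliquots per vertebra into silver capsules, making one batch for each water.
2. Add open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen, to each run.
3. Flush the loaded carousel at 200 mL/min for at least 20 minutes, then evacuate it.
4. Equilibrate each batch with its water at 60°C for two hours.
5. Remove the remaining vapour and analyse over chromium at 1100°C without admitting air.
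6. Calculate f = (δheavy aliquot − δlight aliquot) / (α × 1050). Report the fractionation factor α, although choosing 1.08 over 1 moves f by only about half a percentage point.
7. Calculate δexchangeable = α(δwater + 1000) − 1000. Then use that aliquot's reading to find δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

Judge the run by its standards, which can repeat to about 2.5‰. A fraction of 5–6% calls for neither a leak hunt nor longer equilibration. Check vapour delivery if it is near zero, and look for residual moisture or contamination if it is well above 11%.

These expectations rest mainly on one laboratory's experience, results elsewhere are mixed, and the moisture explanation is unproven. Check them on your first few vertebrae, and always correct each sample with its own fraction.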